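## A weakening band despite bright nuclei

In germlings of the fungus Trichoderma reesei, a GFP fusion of the transcriptional activator XYR1 shows up increasingly as fragments in non-denaturing extracts, despite protease inhibitors. Between one and three hours of sophorose induction, the full-length band on an anti-GFP blot weakens while GFP-sized bands strengthen. Nuclei in the same cultures are reportedly intensely fluorescent.

It is usual to read nuclear fluorescence as the amount of intact factor. Doing so risks counting fragments as factor, while trusting the blot alone risks mistaking extraction damage for turnover.

## Where the fragments come from

The likely explanation is that living cells degrade XYR1 and spare its GFP, which probably stays in the nucleus. However, the fusion could instead break during extraction or in vacuoles, leaving the nuclear signal mostly intact protein. A dark cytoplasm around bright nuclei does not establish that the fusion is intact.

## Pairing images with a blot

By default, back any claim about the factor's amount or continued presence with a time-matched blot. One workable recipe is to image each culture, harvest and snap-freeze the cells, and run 20 µg of total protein per lane on an anti-GFP blot that separates the fusion from 27 kDa GFP. Include an untagged strain, a stable fusion and 0.35 µg of total protein from a strain expressing GFP alone from a strong constitutive promoter. The stable fusion reveals only general degradation, so it can miss breakage of a fragile fusion in the tube.

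## Which fusions need this care

Heavy fragmentation is not universal. In the same fungus grown on glucose, a GFP fusion of the repressor CRE1 stays mostly intact. For other factors, tags, organisms or conditions, including XYR1 after induction ends, assume neither behaviour and blot your own samples.

## Choosing between band and image

Sample at an early and a late imaging time. Split each sample between your usual extraction and immediate denaturing lysis in TCA or hot SDS, and blot them together.

If denaturing lysis gives mostly full-length fusion at both times, use imaging as a proxy for nuclear factor, and switch lysis methods if your usual one creates fragments. If fragments remain prominent even with denaturing lysis, use the full-length band in those lanes for whole-cell abundance and report the images only as GFP signal.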